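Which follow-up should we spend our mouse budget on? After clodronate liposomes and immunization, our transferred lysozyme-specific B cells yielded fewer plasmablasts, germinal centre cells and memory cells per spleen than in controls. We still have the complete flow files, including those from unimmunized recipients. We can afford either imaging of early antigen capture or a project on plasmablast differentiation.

Most people would choose antigen capture, since everything dropped. However, clodronate can deplete B cells broadly, mimicking an early priming failure. Labs disagree and evidence is slim, so inspect your B cell totals. If they dropped, record that separately and recompute each subset as donor subset events ÷ all B cell events, mouse by mouse. Trust this if unimmunized donor frequencies match across treatments, but retain counts if baseline donor numbers match instead. Pursue capture if every subset stays low, and differentiation if only plasmablasts do. If none does, neither project is supported.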